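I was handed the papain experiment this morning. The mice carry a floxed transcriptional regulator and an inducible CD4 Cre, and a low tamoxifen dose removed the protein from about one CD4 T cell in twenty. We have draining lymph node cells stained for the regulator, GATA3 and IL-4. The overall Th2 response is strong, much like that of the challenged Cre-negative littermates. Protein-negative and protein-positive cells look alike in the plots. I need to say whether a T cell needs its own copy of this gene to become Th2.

My instinct is to compare the two populations within each mouse. Is there any reason to distrust that here? It goes wrong when deletion hits most of the cells that would supply IL-4. The few intact cells can then go short of the inducing signal and fail along with the rest, hiding an intrinsic defect. In that case I would need mixed marrow chimeras to restore the supply.

But about 95% of the CD4 cells in these mice still have the protein, and the response matches the littermates. The deleted cells already sit among plenty of responding neighbors, which is all a chimera would give me.

So I will do the ordinary analysis. I will gate live single CD4 T cells, split them by the protein stain, and calculate the GATA3+ IL-4+ frequency in each gate. Then I will run a paired test across mice and report the difference with its confidence interval. If that interval excludes a meaningful drop, I will conclude that the gene is not intrinsically required for this response.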